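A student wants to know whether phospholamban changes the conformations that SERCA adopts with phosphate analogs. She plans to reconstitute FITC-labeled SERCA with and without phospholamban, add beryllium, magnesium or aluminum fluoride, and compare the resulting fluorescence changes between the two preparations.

**Which trace needs checking?** Aluminum fluoride's does. It strongly dims FITC-labeled gastric H⁺,K⁺-ATPase, likely artifactually, and SERCA might behave similarly.

**What might cause that dimming?** Perhaps the mixture reacts with FITC, or perhaps it disturbs the surrounding protein or membrane.

**What should she do?** She should add her mixture to native labeled vesicles, denatured labeled vesicles and free dye at matched pH. She keeps the trace only if both controls stay flat and the native signal tracks inhibition of p-nitrophenyl phosphate hydrolysis in dose and timing. Otherwise, she compares the other two analogs against true E2P and studies the aluminum state structurally.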